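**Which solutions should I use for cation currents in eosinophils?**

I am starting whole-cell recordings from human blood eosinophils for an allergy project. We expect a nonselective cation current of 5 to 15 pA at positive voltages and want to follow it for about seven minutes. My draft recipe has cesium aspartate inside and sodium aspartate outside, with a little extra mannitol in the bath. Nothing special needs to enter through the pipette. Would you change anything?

Use amphotericin perforated patch, or put 100 µM NPPB in the bath from the start if you break in. In neutrophils, washing the cell interior with pipette solution is enough to activate the volume-regulated anion current, and a little extra mannitol will not prevent it. Anions as bulky as gluconate still get through, so you cannot count on aspartate. The result could rival your signal.

Perforation largely avoids this and suits you because you have nothing to deliver, although the NADPH oxidase may switch on unprompted. It also lets you see whether NPPB affects your channel.

For ruptured patches, combine the blocker with gluconate on both sides and an internal ionic strength of about 150 mM. Eosinophils have substantial proton currents, so include 100 µM free zinc in either configuration, adding extra zinc and calcium to cover what gluconate binds.

I am extrapolating from neutrophils, so test your own cells. At seven minutes, wash in chloride with free divalents unchanged and junction potentials corrected. Any gain in outward current points to unblocked anion channels.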